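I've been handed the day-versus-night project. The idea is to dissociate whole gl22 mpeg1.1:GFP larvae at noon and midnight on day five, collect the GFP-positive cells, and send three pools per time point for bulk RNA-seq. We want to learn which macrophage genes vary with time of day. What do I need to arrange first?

These sorts contain several cell types besides macrophages, so a changing mixture could pass for a daily expression rhythm. I'll first run HCR on cells from both times, with *mfap4* in one channel and pooled neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen markers in another. My cutoff will be 95% *mfap4*-only cells.

If either falls short, I'll try adding a red macrophage reporter. I can't assume that cleans the sort or keeps every subset, so I'll recount and look for macrophages left behind. Without a passing sort, I'll use single-cell sequencing.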